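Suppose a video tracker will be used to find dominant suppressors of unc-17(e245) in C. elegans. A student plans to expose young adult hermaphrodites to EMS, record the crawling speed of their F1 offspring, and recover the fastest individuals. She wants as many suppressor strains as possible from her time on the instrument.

**Which change would most improve her yield?**

She should give the EMS to synchronized L1 to L3 larvae. To do so, she bleaches gravid adults, hatches the eggs overnight in M9, feeds the larvae to the chosen stage, and applies 0.05 M EMS for 4 hours. Suppressed F1s from such parents nearly always transmit the trait, whereas most fertile ones from treated young adults do not.

**Why would a more accurate speed measurement not rescue the original plan?**

Speed reports how the body works, while inheritance depends on the germline. The candidates that fail are probably mosaics, mutant in body tissue only, so the tracker can be right about their movement and still deliver no strain.

**Which recovered animals should she keep?**

She should plate each alone and examine the F2. Most transmitting animals give about three-quarters suppressed progeny, and a few give only suppressed progeny. She should discard those that give none and, because siblings are common, keep one line from each of her many parental plates.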